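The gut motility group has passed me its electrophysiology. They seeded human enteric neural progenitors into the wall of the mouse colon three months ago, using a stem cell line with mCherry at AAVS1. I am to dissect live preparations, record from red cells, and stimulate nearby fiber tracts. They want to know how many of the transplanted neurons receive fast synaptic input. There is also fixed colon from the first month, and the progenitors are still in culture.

Rushing this would give me the response rate of cells that are still red, mislabeled as the rate for all transplanted neurons. A reporter can fall silent during neuronal differentiation, even in a safe harbor. Should that accompany maturation, I would underestimate connectivity. The little evidence I know of comes from brain grafts, so the colon needs its own check.

First, I'll make sure that virtually all the progenitors are red, and follow a dish of them into neurons to see whether they stay so.

Second, I'll stain grafted colon for human nuclear antigen and the enteric neuronal marker HuC/D, adding SOX2 to pick out progenitors and glia.

Third comes the count on which everything rests. I'll choose human neurons blind to mCherry, then uncover it and sort them into bright, dim and negative. The share I could have targeted in each animal is f. Only unamplified fluorescence, calibrated against live preparations, tells me that.

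Fourth, I'll compare immature cells with developed neurons, and month one with month three. If the more developed cells are harder to see, sampling by color is skewed.

Fifth, every recorded cell, faint ones included, gets a green dye fill and later staining for human and neuronal markers. I'll write down its brightness and whether it lies at the seeding site or within host ganglia.

Sixth, I'll use p = f × v + (1 − f) × u, with v the responding proportion of visible neurons and u that of invisible ones. Supposing f were 0.6 and v were 0.3, an unknown u would leave p anywhere from 18% to 58%, even before sampling error.

Seventh, I'll narrow that range by recording unlabeled cells in the grafted patch and confirming afterward which were human. They could turn out to be immature too.

Meanwhile, my report will specify mCherry-positive neurons and warn that better-connected ones may be missing. It will leave the source of input open, since those tracts may carry graft axons as well as host axons.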